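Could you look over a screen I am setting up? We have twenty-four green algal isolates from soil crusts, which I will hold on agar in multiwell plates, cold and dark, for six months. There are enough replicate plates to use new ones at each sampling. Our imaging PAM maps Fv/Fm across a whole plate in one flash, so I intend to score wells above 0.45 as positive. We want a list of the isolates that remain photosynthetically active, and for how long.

Base the score on electron transport, using the imager's rapid light curve routine. A camera's Fv/Fm has the same limitation as a cuvette reading: it gives the potential efficiency of any photosystem II still fluorescing. Every replicate well could clear 0.45 for months after transport has become undetectable.

1. Image plates before storage, weekly in the early stages, and at each later sampling. Include wells of cell-free medium as blanks, and have actively growing algae available.
2. Standardise dark adaptation at ten minutes after handling. Define a region for each well and obtain (Fm − Fo)/Fm.
3. Leave the plate in place and apply about nine increasing irradiances for 20 seconds apiece, ending each with a saturating pulse. Confirm beforehand that the lamp saturates your fresh isolates and lights the plate evenly.
4. Convert each step to Y = (Fm′ − F)/Fm′, then to rETR = 0.5 × Y × E. Here E is irradiance, and half the light is assumed to reach photosystem II.
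5. Fit responding wells with rETR = E/(aE² + bE + c). Express the maximum, 1/(b + 2√(ac)), relative to that isolate's starting value. Label unresponsive wells "transport undetectable" once the blanks and growing algae read properly.
6. Examine a scraping under the microscope, tallying pigmented and unpigmented cells and noting collapsed cells or chytrids. A green colony does not overrule a flat curve.

Your list should give the last date on which each isolate showed measurable transport. Compare their photophysiology only while that condition holds. If a plate gets just the single flash, record persistent variable fluorescence and leave activity unscored.

Before discarding negative isolates, move them to favourable light, temperature and medium, and repeat the curves over a week or longer, as they may be dormant. There is little evidence on how common this mismatch is in algae like yours, so plot both measures against time for each isolate.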